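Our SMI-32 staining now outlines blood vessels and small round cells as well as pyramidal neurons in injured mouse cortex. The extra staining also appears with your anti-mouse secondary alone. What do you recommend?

The secondary is almost certainly detecting endogenous mouse IgG, which leaks into injured cortex and collects in vessels, immune cells and damaged neurons.

1. Block with unconjugated anti-mouse IgG Fab fragments, about 0.1 mg/mL for two hours, then wash before adding SMI-32. A mouse-on-mouse kit also works.
2. Use an IgG1-specific secondary, which recognizes SMI-32 but less of the endogenous IgG.
3. If staining persists, switch to directly conjugated SMI-32, often the cleanest option near lesions.

Also run a section without either antibody. Any remaining signal suggests blood cell peroxidase if you use DAB (quench with 0.3% hydrogen peroxide for 30 minutes), or autofluorescence if you use fluorescence (try far red). You're ready to continue once an injured, secondary-only section comes up blank.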